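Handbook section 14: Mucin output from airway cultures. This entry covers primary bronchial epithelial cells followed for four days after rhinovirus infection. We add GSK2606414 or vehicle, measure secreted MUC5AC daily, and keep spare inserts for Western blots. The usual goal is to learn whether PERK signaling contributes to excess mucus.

1. Blot phosphorylated and total IRE1α beside PERK and a loading control on every day you measure mucin. One early check can mislead: in Zika-infected A549 cells, this drug spares phospho-IRE1α at 24 hours but partly lowers it at 48 and 72. That evidence is narrow, so establish direction and timing afresh in airway cultures.

2. Include mock and thapsigargin-treated inserts, each with and without drug, to define resting and activated signals.

3. Score PERK inhibition by loss of its upper band, because other kinases also phosphorylate eIF2α.

4. Divide phospho-IRE1α by total to get R, and calculate daily inhibition as 100 × (1 − R drug / R vehicle). Use a paired test on log ratios from at least three independent experiments. Watch the totals, since protein loss inflates R.

5. Use ATF4 or spliced XBP1 only when infected vehicle controls show them. They can disappear while the sensors remain phosphorylated.

6. If IRE1α changes, titrate on an affected day and read both sensors. There may be no selective dose, as with Zika. In that case, report both effects and retest mucin with an unrelated PERK inhibitor.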